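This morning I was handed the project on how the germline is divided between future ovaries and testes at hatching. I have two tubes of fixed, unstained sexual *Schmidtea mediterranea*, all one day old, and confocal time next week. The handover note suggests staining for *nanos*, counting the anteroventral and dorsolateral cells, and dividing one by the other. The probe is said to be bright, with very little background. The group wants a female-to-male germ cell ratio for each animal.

I should add a *piwi-1* probe in its own channel and count only nuclei ringed by both signals within one optical slice. Around three in five anteroventral *nanos* cells will lack *piwi-1*, and those are probably somatic. The dorsolateral cells essentially all have it, so *nanos* alone would leave my denominator intact while inflating my ratio about 2.5-fold. Low background won't protect me, because the extra cells really do express *nanos*. I considered using *klf4l* instead, but I would lose almost half the female germ cells and skew the ratio the other way.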